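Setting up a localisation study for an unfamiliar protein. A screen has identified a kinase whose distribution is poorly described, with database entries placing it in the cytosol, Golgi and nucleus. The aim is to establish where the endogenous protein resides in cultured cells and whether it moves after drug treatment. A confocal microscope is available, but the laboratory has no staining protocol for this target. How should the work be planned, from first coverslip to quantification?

Begin by establishing a specific stain, since conflicting database entries often reflect unvalidated antibodies. Choose a flat cell line that expresses the kinase, obtain two antibodies against different epitopes, and prepare knockout or siRNA controls.

On #1.5 coverslips, compare 4% PFA for 15 minutes followed by 0.1% Triton for five with methanol at −20°C for ten. Block in 3% BSA, test primaries at 1:100, 1:300 and 1:1,000 overnight at 4°C, and use cross-adsorbed secondaries at 1:500. Keep the condition in which both antibodies agree and depletion removes the signal. Mixing knockout and parental cells on one coverslip makes this easy to judge. If neither antibody passes, tag the endogenous gene, as overexpression can distort localisation.

Next, co-stain with GM130, DAPI and a whole-cell stain. Compare drug with vehicle at about 15 minutes, one hour and four hours, using a dose known to engage its target. Acquire sequential z-stacks at 63x and one Airy unit, with fixed, unsaturated settings and single-stain controls.

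Draw compartment masks from the markers, subtract background and calculate the fraction of kinase in each. Analyse about 50 cells per condition in three independent experiments, running statistics on experiment means. Finally, blot for total kinase to distinguish movement from degradation, and confirm any shift by fractionation or live imaging.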